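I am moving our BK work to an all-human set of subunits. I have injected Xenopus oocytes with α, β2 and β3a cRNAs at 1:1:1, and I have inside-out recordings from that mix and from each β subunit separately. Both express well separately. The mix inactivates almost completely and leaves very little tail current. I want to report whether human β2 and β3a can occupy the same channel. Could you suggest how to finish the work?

A quick reading would say that β3a is excluded from channels containing β2, when there may be too little β3a in the patch to tell. Human β2 outcompetes mouse β3a in oocytes by roughly fourfold or more, so equal doses look like β2 alone even though β3a expresses well by itself. The cause is unknown, so measure the imbalance for your human pair.

1. Make both β cRNAs in parallel, and keep to those stocks and one oocyte batch. Hold β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24. Shift the range if it gives no intermediate tails. This titration matters most.
2. Include both single-β controls. Human β3a inactivates more slowly and less completely than mouse β3a, so mouse kinetics will not serve.
3. Apply timed pulses of 0.05 mg/ml trypsin in zero calcium. Between pulses, step to +160 and then −160 mV in 10 µM calcium. Digest completely, and divide steady current by its final value to get f(t).
4. Fit the controls with f = [1 − exp(−t/τ)]^n. Look for n near four, and check that incomplete β3a inactivation does not spoil the fit. Continue only if the digestion constants, τ2 and τ3, clearly differ.
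5. Convert injected amounts Q2 and Q3 into an effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is the β2 advantage.
6. With a = exp(−t/τ2) and b = exp(−t/τ3), fit random mixing, f = [1 − pa − (1 − p)b]^4, and segregation, f = p(1 − a)^4 + (1 − p)(1 − b)^4. Fit all ratios together with only s free, and compare residuals at each.
7. Plot slow tail amplitude against f. Curvature supports mixing. Then record at least 40 single-channel sweeps at an intermediate ratio, looking for tail openings at a frequency between those of your controls.

Trust a model only if one s describes every mix.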